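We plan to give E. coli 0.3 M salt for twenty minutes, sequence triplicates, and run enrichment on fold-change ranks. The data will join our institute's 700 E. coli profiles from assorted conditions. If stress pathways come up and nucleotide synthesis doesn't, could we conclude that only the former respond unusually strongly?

Your groups may differ in a trait that raises the score by itself, which makes the better-endowed group look specially affected. Cages that infer sleep from stillness overrate a sedating antihistamine, probably because it also keeps waking mice still.

For you, that trait is readiness to change under any condition. Stress genes have plenty and many metabolic genes have little, so you might dismiss a real nucleotide response.

You couldn't draw that conclusion until this plasticity is removed from the fold changes. Estimate it from the institute's profiles, as each gene's standard deviation of log expression corrected for its mean. Regress it out of absolute log fold changes on log axes, handling significantly induced and repressed genes separately. Then restore the signs, rerun enrichment and report both versions, checking nucleotide synthesis independently if it emerges.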